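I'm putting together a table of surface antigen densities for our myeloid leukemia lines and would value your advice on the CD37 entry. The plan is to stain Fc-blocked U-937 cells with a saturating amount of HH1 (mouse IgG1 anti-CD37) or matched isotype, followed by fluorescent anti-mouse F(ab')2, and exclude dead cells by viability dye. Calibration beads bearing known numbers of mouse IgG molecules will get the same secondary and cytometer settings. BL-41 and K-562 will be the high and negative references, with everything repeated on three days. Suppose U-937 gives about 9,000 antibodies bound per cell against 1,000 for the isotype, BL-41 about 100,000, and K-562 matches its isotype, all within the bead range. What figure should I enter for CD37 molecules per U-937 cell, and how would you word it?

The isotype accounts for about 1,000 of the 9,000 antibodies bound, leaving 8,000 as specific binding. With saturating primary, the same secondary on beads and cells, and readings within the bead range, that subtraction is sound.

Could HH1 be recognizing some other protein on myeloid cells? An isotype wouldn't reveal that. But HH1 is a well-established CD37 antibody, and it stains your B-cell reference strongly while leaving K-562, itself a myeloid leukemia line, at background. You would need a second target present in thousands of copies on U-937 and absent from K-562, and nothing here suggests one. Modest CD37 expression, well below that of B cells, is what I'd expect from a monocytic line. The likelier source of unwanted binding on U-937 is Fc receptors, which your block, matched isotype and F(ab')2 secondary already address. I'm comfortable attributing the signal to CD37.

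As for units, the beads count antibodies, and one IgG can engage one or two antigen molecules, so the conventional entry is specific antibody-binding capacity. That also keeps your lines comparable, with U-937 at roughly 8% of BL-41.

I'd enter 8,000, with the standard deviation across your three days, and word it: "U-937 cells express approximately 8,000 CD37 molecules per cell, estimated as isotype-subtracted antibody-binding capacity by bead-calibrated indirect flow cytometry with clone HH1."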